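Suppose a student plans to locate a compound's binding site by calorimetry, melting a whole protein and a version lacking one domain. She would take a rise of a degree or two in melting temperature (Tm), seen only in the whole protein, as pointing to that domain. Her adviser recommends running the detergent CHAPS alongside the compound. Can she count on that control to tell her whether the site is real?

**1. What can the control be trusted to do?**

It can expose an ambiguous pattern, but it cannot prove or disprove a site. In calorimetry of human Hsp70, CHAPS raises the full-length Tm by 1–2°C and leaves the isolated nucleotide-binding domain unmoved, just as a compound can. A comparison with vehicle alone would hide that resemblance. The mimicry isn't established for other proteins, and labs get differing results, but the control is cheap. She should include it and check the size and direction of the shift herself, since detergents can also lower Tm.

**2. How should she run and read the melts?**

She should melt each construct in triplicate with vehicle, the compound, a known ligand, and CHAPS at the compound's concentration. A workable mixture is 7.5 µM protein and 100 µM additive in matched buffer with 1% DMSO. Each shift is the Tm with additive minus the same construct's Tm with vehicle.

If CHAPS reproduces the compound's pattern, the site is unresolved. She should still keep the compound, because a real, weak site could look the same. If CHAPS does nothing or moves Tm the other way, the domain stays a candidate.

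**3. What would let her assign the site?**

Whatever CHAPS does, she should test saturation independently on both constructs, with the known ligand as a positive control. For surface plasmon resonance, she can use twofold dilutions from 200 µM, solubility permitting, and look for a plateau. For one site, it should not exceed this ceiling:

Maximum response = immobilized protein response × (compound molecular weight ÷ protein molecular weight).

Isothermal titration calorimetry, with dilution heats subtracted, is an alternative. If binding never saturates, both nonspecific contact and a weak site remain possible, and she should postpone mutagenesis. If it saturates within the ceiling and depends on the domain, or a structure shows the compound there, she should assign the site.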